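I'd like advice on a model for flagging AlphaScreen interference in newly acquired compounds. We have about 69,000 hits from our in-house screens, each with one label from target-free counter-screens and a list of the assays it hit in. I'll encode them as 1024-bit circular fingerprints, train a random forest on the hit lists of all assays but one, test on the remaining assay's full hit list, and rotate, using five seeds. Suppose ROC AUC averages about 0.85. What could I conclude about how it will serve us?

My first question is what actually gets held out. The split removes an assay, but the label belongs to the compound. Any compound that hit both the omitted assay and another one appears in training and testing with the same fingerprint and the same label. A random forest with deep trees recalls such examples very well, whereas your new acquisitions will offer nothing to recall.

How much overlap would matter? As a rough illustration, if 40% of both classes were remembered perfectly and the rest were scored with an AUC of only about 0.65, the pooled figure could be in the region of 0.85. I can't get your overlap from the description, but I expect it to be substantial if the screens shared a library. Compounds that quench singlet oxygen, absorb the signal or disrupt a common bead capture system tend to hit repeatedly, whatever the target. The leakage is therefore concentrated in the very class you want to flag, and changing seeds leaves it untouched.

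I also wonder about close analogues. Even after exact repeats are removed, members of one series can sit on both sides of the split. That is fair if you will buy more of the same chemistry, but optimistic if you are buying new scaffolds.

So I would read 0.85 as performance on another screen of a largely familiar library, and expect a lower figure on new compounds. For each rotation, I'd use your assay lists to remove every test compound from training, matching on standardised structures, and also score the previously seen and unseen compounds separately in the original runs. Then I'd use a scaffold or acquisition-date split and report precision and recall at your intended flagging threshold. Those figures should guide deployment, bearing in mind that they describe new compounds that turn up as hits, since the model has never seen non-hits.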